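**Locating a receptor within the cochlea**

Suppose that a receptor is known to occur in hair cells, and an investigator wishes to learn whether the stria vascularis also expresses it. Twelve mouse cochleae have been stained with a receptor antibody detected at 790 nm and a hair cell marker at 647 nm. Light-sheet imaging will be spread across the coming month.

The customary approach is to clear everything at once and leave it in dibenzyl ether, but this mistakes stable dyes for stable specimens. Storage exceeding one to two weeks produces nonspecific strial fluorescence in both channels, most reliably at 790 nm. It can outshine authentic labelling and suggest a receptor where none exists.

Instead, prepare a fresh batch about three days before each session and finish imaging inside a week. Ethyl cinnamate clearing permits several weeks' delay, although its greater residual pigment may obscure strial targets. With either medium, omit rocking to keep the organ of Corti intact.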